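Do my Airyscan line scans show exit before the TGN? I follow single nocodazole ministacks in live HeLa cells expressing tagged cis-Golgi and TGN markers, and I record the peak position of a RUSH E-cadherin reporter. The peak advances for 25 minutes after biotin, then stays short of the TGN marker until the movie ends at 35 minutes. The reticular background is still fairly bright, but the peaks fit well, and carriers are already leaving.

That bright reticular background means the ER is still feeding your stacks. New cargo at the cis face and older cargo in the TGN can blur into one intermediate peak. Line scans therefore behave much like a centre of mass, which sums each pool's fraction times its position.

Record for 60 minutes or longer, until the ER is drained and the stacks remain visible. Watch the profile width, and see whether the peak overtakes the trans-Golgi marker galactosyltransferase.

Next, fix parallel cells at 30 minutes for immunogold electron microscopy. Orient more than 15 stacks with GM130, and score the share of gold in every cisterna and the tubulovesicular TGN. Enrichment at both ends would explain the apparent stall.

Finally, blot cells and medium from a soluble companion reporter bearing a furin site. If cells hold mainly uncut protein and release only cut protein, that supports TGN transit, although furin also works downstream.

Labs have not all found the same thing, so check that these readouts agree in your cells before assigning a route.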